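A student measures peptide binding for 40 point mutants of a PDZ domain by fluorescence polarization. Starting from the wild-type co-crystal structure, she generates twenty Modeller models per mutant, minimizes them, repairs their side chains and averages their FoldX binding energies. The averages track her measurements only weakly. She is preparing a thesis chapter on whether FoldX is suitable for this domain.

**1. What has she actually tested?**
She has tested Modeller and FoldX in combination. Either could be responsible for the weak agreement.

**2. Why don't her precautions settle it?**
Even with a close template, a builder can repeat its errors. Averaging preserves shared errors, minimization is local, and repair leaves the backbone alone.

**3. What should she do before writing?**
She should build twenty Rosetta models per sequence, keeping template and minimization unchanged, then rescore and compare both pipelines against RT ln Kd. Improvement can be large but isn't assured, so she should confirm it on held-out mutants.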